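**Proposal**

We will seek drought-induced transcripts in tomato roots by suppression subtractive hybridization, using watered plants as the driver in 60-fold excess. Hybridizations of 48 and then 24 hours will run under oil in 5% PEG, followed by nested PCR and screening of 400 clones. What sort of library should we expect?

**Review**

The first incubation is set very high, with no intermediate value for comparison. Many processes give less when overdriven. Gourd seeds soaked in gene-silencing bacteria yield fewer silenced seedlings from a dense suspension, possibly through stress.

Here, prolonged annealing depletes the single strands needed to form amplifiable hybrids in the second step. You may expect a small, pure library, but I suspect you will get none. Mammalian cDNA can fail beyond about 18 hours, although tomato's limit may differ.

The long incubation is useful only if annealing is then restarted. Please raise PEG to 15% when pooling the undenatured samples. Pilot first steps of 8, 18 and 48 hours, with and without that increase, and adopt the reliably amplifying condition that best enriches a spiked tester-only transcript.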